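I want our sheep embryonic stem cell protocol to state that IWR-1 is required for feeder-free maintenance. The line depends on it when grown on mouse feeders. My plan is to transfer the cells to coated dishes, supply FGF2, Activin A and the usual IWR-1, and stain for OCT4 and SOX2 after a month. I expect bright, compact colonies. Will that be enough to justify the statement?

Most people would start as I have, by carrying the recipe over and showing that it works. But if every dish contains IWR-1, I learn nothing about whether it is required.

Nor can I borrow the answer from my feeder cultures. Established, primed cattle lines need the inhibitor on mouse feeders, yet can hold OCT4 and SOX2 without it for four to five passages on vitronectin with FGF2 and Activin A. That outcome varies among laboratories, and in sheep it is a possibility I must check.

Once my cells have adapted, I need sister dishes with and without 2.5 µM IWR-1, compared for growth and both markers over five passages. I'll repeat the pair with 3 µM CHIR99021 to activate WNT. If that causes marker loss and IWR-1 prevents it, I have responsive cells and a working inhibitor.

I'll write "required" only if withdrawal by itself reduces growth or a marker. If the sister dishes match, I'll write that this line can do without it for five passages in this medium.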